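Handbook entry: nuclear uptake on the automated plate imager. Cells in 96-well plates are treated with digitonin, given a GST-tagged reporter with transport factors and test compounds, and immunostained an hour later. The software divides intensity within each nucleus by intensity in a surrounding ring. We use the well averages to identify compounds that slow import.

1. Add 0.01% Triton X-100 to the transport mix. Otherwise, reporter stuck to residual cytoplasm can brighten the ring and imitate inhibition.
2. Verify the barrier, which this dose can leave intact. Without further permeabilization, anti-PARP should stain control wells given 0.25% Triton but leave fully incubated assay nuclei blank. Cargo-sized dextran should also stay out.
3. Compare Triton, 1% BSA and unblocked wells, since the evidence is narrow. Use the cleanest nonleaking condition. BSA may block slightly less well, and 0.1% cannot be assumed adequate.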